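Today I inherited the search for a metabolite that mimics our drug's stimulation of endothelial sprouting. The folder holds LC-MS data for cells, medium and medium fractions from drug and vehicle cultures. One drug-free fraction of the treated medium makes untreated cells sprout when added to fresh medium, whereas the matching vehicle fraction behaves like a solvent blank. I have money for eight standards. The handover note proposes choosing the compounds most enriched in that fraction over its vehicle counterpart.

The activity already transfers with a drug-free fraction of the medium. That tells me where to look and which direction to expect. Since the vehicle fraction neither stimulates nor inhibits, the treated fraction should contain more of something stimulatory.

I would distrust a list of top increases if it came from cell extracts alone. A secreted signal may be depleted there and too dilute in the medium to enter the peak table, while unrelated drug responses crowd the top. Then I would need decreases, raw medium traces and an inactive relative of the drug to connect the changes to sprouting. Here I am measuring the released material directly, and the bioassay supplies that connection. Whether its cellular level rose or fell would not alter my order.

So I will follow the note. I will rank the fraction's features by reproducible enrichment, merge adducts and isotopes, remove drug derivatives and buy the top eight identifiable metabolites. After matching retention times and spectra, I will test sprouting and viability at doses spanning their concentrations in the fraction, with the fraction itself as the positive control.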